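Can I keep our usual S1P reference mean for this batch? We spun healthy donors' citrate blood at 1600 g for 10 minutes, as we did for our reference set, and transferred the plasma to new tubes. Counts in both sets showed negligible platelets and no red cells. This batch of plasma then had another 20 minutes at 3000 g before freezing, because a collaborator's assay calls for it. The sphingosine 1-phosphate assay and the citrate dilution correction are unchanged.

Yes, use your usual reference mean without adjustment.

A spin of that strength deserves attention when it is applied to whole blood. In citrate samples, 1000–2000 g for 10 minutes can remove the large platelet contribution, whereas 2000 g or more for 20 minutes can nudge S1P back up. The suspected source, still unproven, is tightly packed erythrocytes. In that situation, you would confirm platelet removal by counting, since it varies between labs, and then expect the moderate spin to read a little lower.

Your extra spin, however, was applied to separated plasma containing no red cells, so there were none to compress. Platelets were already negligible, so there is no reason to expect an appreciable fall either. The only spin that involved whole blood was the same in both sets.

Run the batch with your normal quality controls, compare it directly, and record the additional step. Findings on spin effects differ among laboratories, so if you ever change the first spin, check it with platelet counts and split samples.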